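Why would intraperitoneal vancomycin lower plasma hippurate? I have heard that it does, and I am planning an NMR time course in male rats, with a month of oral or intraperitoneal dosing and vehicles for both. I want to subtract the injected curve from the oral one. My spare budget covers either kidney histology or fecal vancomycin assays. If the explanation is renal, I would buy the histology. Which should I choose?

The drop is real, but its cause is not known. Vancomycin might reach intestinal bacteria through bile, or it might change how the liver or kidneys handle hippurate. The first would make subtraction understate the bacterial effect, while the second could leave your baseline valid.

Choose the fecal assays, since kidney findings cannot exclude gut exposure. Test injected and vehicle rats before dosing and around day 7, adding fecal bile acids if possible. If drug or a shift appears, try another route and verify it. If neither does, subtract provisionally and test feces again at month's end.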